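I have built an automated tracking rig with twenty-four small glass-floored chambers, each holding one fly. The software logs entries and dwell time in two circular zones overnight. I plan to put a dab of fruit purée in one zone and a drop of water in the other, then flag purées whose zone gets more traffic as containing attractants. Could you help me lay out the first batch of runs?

Change what goes in the reference zone first. Your tracker will log a fly inspecting a moist lump just as it logs one responding to fruit ingredients. Plain agar can receive several times the traffic of water, and sometimes about as much as bait, so your current layout could flag almost any purée.

Give each purée chamber an equal-volume droplet made only from agar and water. Dissolve it with heat, dispense it warm and let it set. Start around 1–2%, and use empty chambers to find a concentration that remains raised overnight. Randomise the zones and provide drinking water outside both.

In every run, reserve chambers for agar against water. These show how strongly your flies respond to the blank itself, which matters because the evidence is thin and comes from groups on leaves.

Treat chambers as replicates, compare entries with a paired test, and model dwell time separately. Report purée-to-agar ratios with confidence intervals, using only the agar in the same chamber, and repeat for the period before drying. Flag the purées that beat agar, then rank them through direct pairings.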